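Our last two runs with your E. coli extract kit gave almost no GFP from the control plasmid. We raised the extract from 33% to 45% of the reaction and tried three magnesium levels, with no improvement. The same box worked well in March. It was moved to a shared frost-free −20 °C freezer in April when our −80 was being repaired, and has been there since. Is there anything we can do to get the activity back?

Unfortunately, the activity is very unlikely to come back, and I'd replace the box. The extract needs −80 °C storage, and a frost-free freezer adds repeated warming cycles that damage the translation machinery. More extract or magnesium can't repair that, which fits what you saw.

There are three possibilities, in order of likelihood:

- The extract has lost activity. This is by far the best bet, and only fresh extract will fix it.
- The energy and amino acid mix has deteriorated, probably along with the extract. Nucleotides, energy substrates and DTT all suffer in these conditions. If the mix alone has failed, replacing it could rescue the remaining extract.
- The control plasmid has degraded or something in your setup has picked up RNase. DNA usually survives this storage, so suspect it only if fresh reagents also fail. Check the plasmid on a gel and use new water and tubes.

If you have enough old material to be worth saving, one small experiment will settle it. Once you have a new kit or a few borrowed aliquots, run all four combinations of old and fresh extract with old and fresh mix, plus a no-DNA blank. Use the same control plasmid throughout, and return to 33% extract and the standard magnesium level. GFP should be clear within two to four hours.

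- If only the reactions with fresh extract work, discard the old extract.
- If only those with fresh mix work, you can keep using the old extract.
- If only the all-fresh reaction works, discard both old components.

When the replacement arrives, put it straight into a −80 °C freezer. At the first thaw, divide the extract into single-use aliquots and snap-freeze them. If your own freezer is still out of action, borrow space in another or use a regularly topped-up box of dry ice for a short spell. Anything else sensitive that moved in April, especially competent cells, deserves a test too.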